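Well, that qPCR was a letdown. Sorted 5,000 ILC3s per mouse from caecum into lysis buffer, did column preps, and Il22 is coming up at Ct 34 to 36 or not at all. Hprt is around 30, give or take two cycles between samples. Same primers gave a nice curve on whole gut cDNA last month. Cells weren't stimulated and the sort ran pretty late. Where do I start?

Start with RNA recovery. Hprt around 30 is late for 5,000 cells, and two cycles either way spans about 16-fold, suggesting low, uneven input. Il22 is only about four to six cycles behind, which is plausible for unstimulated ILC3s, so it's probably just falling below reliable detection.

1. Check the downstream steps first. Run leftover cDNA beside a dilution series of last month's gut cDNA, taken out to Ct 35. If the standard fails there too, the assay lacks sensitivity. Dilute your sample fivefold as well: a shift much smaller than 2.3 cycles suggests inhibition.

2. Fix extraction losses, my leading suspect. Sort into 350 µl of guanidine lysis buffer with reducing agent, keeping sorted volume below about a tenth of that. Vortex promptly and freeze on dry ice. Use a micro column with carrier RNA, elute in about 14 µl and reverse transcribe all of it. Direct lysis with a low-input kit is a good alternative.

3. Protect the cells. A long day costs viability and can change cytokine transcripts. Process fewer mice, keep cells cold, use a viability dye and a 100 µm nozzle, and check that the stream hits the liquid.

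4. Add a biological positive control. Give an aliquot IL-23 and IL-1β, about 20 ng/ml each, for three to four hours. This should raise Il22 strongly, but measures capacity, so keep unstimulated samples if baseline expression is your question.

The most informative pilot is 5,000 fresh splenocytes and 5,000 promptly sorted ILC3s through the same prep. Poor Hprt in both implicates collection, extraction or reverse transcription, whereas poor Hprt only in ILC3s points to the gut preparation. Aim for the mid to high twenties, and include Rorc, a second reference gene and no-RT controls.

If Il22 stays marginal, pool mice or use 10 to 14 cycles of targeted preamplification. I wouldn't calculate fold changes from the current run.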